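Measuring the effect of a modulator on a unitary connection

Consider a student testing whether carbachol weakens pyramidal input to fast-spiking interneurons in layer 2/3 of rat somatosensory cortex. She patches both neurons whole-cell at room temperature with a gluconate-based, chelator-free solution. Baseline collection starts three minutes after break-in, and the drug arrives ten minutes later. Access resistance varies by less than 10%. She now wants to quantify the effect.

Divide each pair's mean EPSP in carbachol by its baseline mean, and summarise these ratios across pairs. An early baseline would be unsafe in layer 5A, where dialysing the presynaptic pyramidal neuron appears to enhance release onto fast-spiking cells for 20–30 minutes and can conceal inhibition. These recordings, however, come from layer 2/3, where the equivalent connection remains stable under the same conditions. The student needs no extra waiting period or drift correction. After the routine check that each baseline is flat, she can analyse the recordings as collected.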